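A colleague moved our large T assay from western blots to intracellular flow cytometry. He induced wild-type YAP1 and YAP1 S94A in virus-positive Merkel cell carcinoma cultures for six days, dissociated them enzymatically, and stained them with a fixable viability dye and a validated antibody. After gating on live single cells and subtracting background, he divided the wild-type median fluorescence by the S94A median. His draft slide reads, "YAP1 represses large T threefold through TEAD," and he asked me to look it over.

Dividing by the binding mutant is customary, but it assumes that the mutant leaves large T alone, and S94A can raise it. A threefold gap could reflect a true threefold fall, or a halving with wild-type combined with a 50% rise with S94A. Careful gating cannot tell these apart.

I recommended repeating the run with a same-vector inducible GFP line and uninduced cultures of all three lines, using an antibody fluorophore well separated from GFP. From the background-corrected medians, he should calculate each line's induced-to-uninduced ratio and divide each YAP1 ratio by the GFP ratio. The log2 values then get separate two-sided tests, with independent inductions as the replicates.

The slide should show both results. Only the wild-type value measures repression. If it is negative and the S94A value is zero or positive, TEAD dependence is supported, though direct repression remains unproven.

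The mutant's effect is unexplained and has been seen in few lines, so he should measure its size in his own cells and check the direction against day 3 RNA.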